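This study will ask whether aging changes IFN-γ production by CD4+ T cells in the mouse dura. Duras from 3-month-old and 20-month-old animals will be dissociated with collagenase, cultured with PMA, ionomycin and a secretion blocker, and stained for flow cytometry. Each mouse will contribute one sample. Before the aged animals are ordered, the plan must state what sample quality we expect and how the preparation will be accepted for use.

**Expected result.** As drafted, the preparation should give substantially lower immune cell viability than stimulating intact dura and digesting it afterwards. The sequence of steps is a likely but unproven cause. Because this expectation concerns dural immune cells overall, acceptance will rest on a pilot that counts CD4+ cells directly.

**Pilot.** A few matched duras will be divided between the two sequences on one day, with shared reagents and unstimulated controls in both arms.

Intact duras will spend 4 hours at 37°C and 5% CO₂ in RPMI containing 10% fetal calf serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and monensin at 1:1,000. Digestion will follow for 30 minutes at 37°C in 1 mL RPMI containing 2% fetal calf serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Cells remaining in the culture medium will be combined with the digest. Comparator duras will receive the same treatments in reverse. All samples will then be stained for viability, surface markers and IFN-γ, and acquired with counting beads.

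**Endpoints.** The deciding measures will be IFN-γ signal above the unstimulated control and live CD4+ cells per dura, calculated by dividing live CD4+ events by the fraction of added beads acquired. Percent viability will be reported alongside them.

**Interpretation.** A better percentage without additional live cells will suggest that dead cells were lost in processing, and will not count as an improvement. Better survival with weaker staining will also fail the criterion, as it may reflect poorer reagent access or cytokine escape during digestion.

**Decision.** Both age groups will be stimulated intact if that gives more live CD4+ cells with no loss of signal. If the arms are comparable, either may be chosen for the whole study. If suspensions perform better, the drafted preparation will stand.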